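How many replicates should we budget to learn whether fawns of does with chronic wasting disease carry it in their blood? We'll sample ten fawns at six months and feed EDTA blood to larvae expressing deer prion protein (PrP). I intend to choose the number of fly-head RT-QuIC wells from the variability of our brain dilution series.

Your calculation takes its detection rate from a material you won't be testing. Replication helps with a noisy signal, but it cannot be counted on to recover one that a different specimen fails to generate. These flies show seeding after brain, yet after infected blood they show only faster climbing decline and earlier death. Low abundance or different propagation may be why. Extra wells would merely make a false case against maternal transmission look convincing.

Budget for living flies. Start with three vials of 15 mated females per sample in each of two genotypes, PrP and non-PrP with the same driver. Repeated climbing tests give one slope per vial, with survival as support. Pilot several known infected and uninfected EDTA bloods to set replication and follow-up, allowing for weaker effects early in infection. Call fawns presumptively positive by excess decline restricted to PrP flies, then confirm independently.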